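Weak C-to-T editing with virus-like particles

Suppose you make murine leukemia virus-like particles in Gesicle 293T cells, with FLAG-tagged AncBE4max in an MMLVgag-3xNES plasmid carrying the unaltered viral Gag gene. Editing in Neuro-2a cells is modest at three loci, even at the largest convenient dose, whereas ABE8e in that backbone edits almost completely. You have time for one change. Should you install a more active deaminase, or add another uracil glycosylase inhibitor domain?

Find out how much editor the particles contain before doing either. Both changes presume that enough protein arrives, yet the native Gag coding sequence limits the supply of this fusion in these producers. The ABE8e result does not rule that out.

Make AncBE4max and ABE8e particles side by side. For each T75 seeded with 5 × 10^6 cells, use 1,125 ng fusion, 3,375 ng Gag-Pol helper, 400 ng VSV-G and 4,400 ng guide plasmid. Blot both preparations for editor and p30, using an editor antibody that recognizes a feature they share.

If p30 is low, the batch is short of particles. Correct production and repeat the blot.

If editor per p30 is low, human-codon-optimize the Gag portion of the fusion and leave the helper as it is. This single construct roughly doubles editor content and increases editing in cultured mouse and human cells, by severalfold at best. Whether it fills each particle better or yields more editor-bearing particles is unsettled.

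To verify the change, make independent native and recoded preparations and quantify them by FLAG and p30 ELISA. Test all three loci at doses below saturation, since a plateau hides differences. Match the doses by p30 if you need to separate particle quality from quantity.

If content is similar to the reference, or editing stays weak after recoding, deliver the editor and guide by plasmid or mRNA. Strong editing that way suggests trouble with cargo release or guide loading, or a need for more editor or more time. Weak editing despite confirmed expression justifies examining the guide, deaminase and repair. A cytosine outside the window or in a disfavored context needs a different guide or enzyme, because recoding does not alter the protein.

Unless the blot points elsewhere, spend your one change on recoding Gag.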